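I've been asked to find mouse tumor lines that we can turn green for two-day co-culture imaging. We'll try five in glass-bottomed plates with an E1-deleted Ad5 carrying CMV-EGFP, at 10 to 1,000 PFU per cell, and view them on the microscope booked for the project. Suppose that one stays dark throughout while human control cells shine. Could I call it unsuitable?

This resembles a risky inference, in which a missing downstream signal is taken to mean that nothing happened upstream. It goes wrong when the useful activity can occur without the signal. With E1A-intact oncolytic virus, for instance, dark mouse cells can express E1A, raise MHC I and CD80, and form tumors that respond to treatment.

Is there any such hidden success available here? Our vector has no E1A to express, and its only task is to make cells visible. Nothing separates the outcome we need from the one I'd be observing, and the bright control would vouch for the stock and optics.

So yes, I'd record that this vector doesn't usefully label that line at these doses, and go ahead with the lines that glow.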